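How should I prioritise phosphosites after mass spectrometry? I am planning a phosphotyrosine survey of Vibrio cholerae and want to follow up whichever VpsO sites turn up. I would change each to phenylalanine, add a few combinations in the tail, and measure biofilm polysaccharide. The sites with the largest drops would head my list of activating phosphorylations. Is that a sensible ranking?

It would rank sensitivity to substitution, which does not establish activation. In one strain at least, replacing the last tail tyrosine cuts output about threefold, and a particular four-site change cuts it roughly 25-fold. Substitutions outside the tail can lower it too. Yet catalytically dead VpsO raises output, and phosphorylation is inhibitory overall.

Establish the direction first, with every tyrosine present. Compare the parent, a Walker A lysine-to-alanine kinase, a deletion of the phosphatase VpsU, and the double mutant. Immunoblot spotted dilutions for polysaccharide. Blot for VpsO, whose abundance changes, and for phosphotyrosine, which should vanish in the double mutant. Less output without the phosphatase, overridden by the dead kinase, indicates inhibition.

That comparison cannot identify individual sites, and substitutions do not all behave alike. So measure output and VpsO protein for each mutant beside the parent and dead kinase, in three or more independent cultures. Provisionally accept a mutant as unphosphorylated only if it moves with the dead kinase and protein loss cannot explain the shift.

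Title your ranking "effect of substitution" and drop "activating".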